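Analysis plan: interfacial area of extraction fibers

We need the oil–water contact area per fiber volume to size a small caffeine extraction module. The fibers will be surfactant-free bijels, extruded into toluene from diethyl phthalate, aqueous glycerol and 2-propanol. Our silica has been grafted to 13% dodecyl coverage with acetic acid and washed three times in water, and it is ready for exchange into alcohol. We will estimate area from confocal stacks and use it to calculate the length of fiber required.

Before the alcohol exchange, we will bring the aqueous silica to a measured pH of 8 with 0.1 M NaOH. Three washes leave it near pH 3, and the particles retain that low ionization in 2-propanol. Adjustment to pH 7–8 can shrink domains roughly tenfold, although contact angles barely move and electrostatic adsorption barriers would suggest coarsening. Area per volume scales inversely with domain size, so omitting this step could make the required fiber about ten times longer. We will size the module from adjusted fibers, imaged from center to edge.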